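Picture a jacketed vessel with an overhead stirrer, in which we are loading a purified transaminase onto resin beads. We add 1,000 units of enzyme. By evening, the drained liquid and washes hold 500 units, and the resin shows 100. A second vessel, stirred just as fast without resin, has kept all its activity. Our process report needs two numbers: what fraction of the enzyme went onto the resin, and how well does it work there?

You probably want to say that half bound and that it is 20% effective. But you have assumed that every missing unit moved onto the resin. Stirring with a solid can also inactivate enzyme that never leaves the liquid. Our second vessel contained no resin, so it cannot test that.

With a pure enzyme, follow the protein. Measure it in the feed and in the drained liquid plus washes, using buffer stirred with resin as your blank. Look for precipitate, which would pass for bound enzyme. Yield is protein removed divided by protein offered. Effectiveness is resin activity divided by the activity that the removed protein originally had.

Suppose we offered 100 milligrams and recovered 75. The yield is 25%. Those 25 milligrams were worth 250 units, so effectiveness is 40%. Both of your first answers were off twofold! Notice the clue: the dissolved enzyme fell from 10 units per milligram to about 6.7, whereas binding alone would leave that ratio unchanged.

Evidence on how often this happens is limited, so compare those ratios in your own vessel.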